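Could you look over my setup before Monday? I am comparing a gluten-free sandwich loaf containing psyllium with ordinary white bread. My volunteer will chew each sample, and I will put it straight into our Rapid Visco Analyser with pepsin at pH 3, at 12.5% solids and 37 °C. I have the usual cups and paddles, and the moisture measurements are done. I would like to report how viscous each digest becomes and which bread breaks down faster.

Fit baffles to your cup first: three plastic strips, 1 × 1 × 50 mm, running vertically, 120° apart. Keep your usual paddle and check that it clears them by about 1 mm. Otherwise, the chewed bread may be swept around whole, with nothing fixed to tear it apart, and you would misread the digest. Look in during a test run to confirm it breaks up.

Expect short spikes, probably from fragments snagging, and leave them unfiltered. Earlier quieting suggests faster disintegration, though only qualitatively. Use the final baseline to compare your breads' viscosities.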